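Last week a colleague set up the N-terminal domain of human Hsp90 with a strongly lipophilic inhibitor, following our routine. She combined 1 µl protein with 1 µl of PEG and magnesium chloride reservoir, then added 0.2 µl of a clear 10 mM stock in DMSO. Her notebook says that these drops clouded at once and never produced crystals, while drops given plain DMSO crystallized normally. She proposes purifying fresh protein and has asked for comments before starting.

The clouding appeared only when inhibitor was present, and the same protein crystallized with plain DMSO. That points toward compound leaving solution as its solvent is diluted, which fresh protein would not fix. A clear stock cannot show whether 0.9 mM inhibitor will stay dissolved in PEG and salt.

She should dissolve dry compound at 10 mM in a mixture containing, by volume, 25% Cremophor EL, 24.5% ethanol and 40% PEG 400, plus 5 mM Tris-HCl pH 8.0. She can then add 0.2 µl to each 2 µl drop as before. Surfactant micelles probably keep such compounds dispersed, and this is a better first move than a lower dose, which may sacrifice occupancy.

Because the formulation has not been widely validated, she should run it next to DMSO, with no-protein and no-inhibitor controls for both. Cloudiness without protein would support the diagnosis, whereas cloudiness with blank vehicle would suggest that the domain tolerates it poorly. Any crystals still need an omit map to establish that they contain the inhibitor.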